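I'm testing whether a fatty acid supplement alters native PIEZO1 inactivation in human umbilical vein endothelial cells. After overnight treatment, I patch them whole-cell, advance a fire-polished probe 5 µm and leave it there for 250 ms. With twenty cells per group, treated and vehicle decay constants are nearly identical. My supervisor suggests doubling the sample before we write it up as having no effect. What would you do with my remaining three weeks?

Spend them on cell-attached pressure clamp. Your probe stays put, but the cell softens beneath it, and much of the force can vanish within tens of milliseconds. Channels probably shut for that reason too, concealing a treatment effect. Extra cells would only make a biased estimate more precise.

In week one, establish pressure-response curves for both groups. Use a high-potassium bath, hold at −60 mV, and step suction for 500 ms up to −80 mmHg, with recovery between sweeps. Fit I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude.

In week two, compare the groups on peak divided by final current, averaged over three pressures near saturation. A lower value suggests weakened inactivation.

In week three, rule out patch adaptation. Record a −60 mmHg response, let it recover, and repeat it directly after 500 ms at −20 mmHg. Inactivated channels will resist reopening.

Claim unchanged inactivation only if decay and reopening both match vehicle. Published experience is mixed, so check whether poking and suction agree in endothelium, and name the stimulus when reporting.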